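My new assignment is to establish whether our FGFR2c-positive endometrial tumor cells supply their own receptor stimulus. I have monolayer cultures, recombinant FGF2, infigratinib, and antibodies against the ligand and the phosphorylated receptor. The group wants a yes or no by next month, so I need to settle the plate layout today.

Could I trust a "no"? Not if I starve every well. Starvation is known to deplete FGF2 and basal phosphorylation in one such line, yet those cells still respond strongly to added ligand. My control would give me no warning. Findings vary among labs, with certain FGF loops in other cancers running without serum, so I need to see what ours do.

I'll leave half the plate in 10% serum and give half 16 hours in 0.5%. Each half gets four 30-minute treatments: vehicle, 300 nM infigratinib, 10 ng/mL FGF2 with vehicle, and FGF2 with infigratinib. All contain 5 µg/mL heparin sulphate. Only inhibitor-sensitive signal counts. I'll also stain unstimulated wells from both halves for FGF2.

Could I trust a "yes"? Serum might itself carry an activator, so I'd need verified FGF2 knockdown against a non-targeting control in full serum. A loss that added FGF2 reverses would support a loop.

I'll run the split plate first, and move to low serum only if both ligand and basal signal survive there.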